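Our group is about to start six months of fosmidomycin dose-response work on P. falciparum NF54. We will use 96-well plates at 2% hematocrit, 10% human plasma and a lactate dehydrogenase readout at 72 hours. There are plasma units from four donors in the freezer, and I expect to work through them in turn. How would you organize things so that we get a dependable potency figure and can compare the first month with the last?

Reserve a single donor's plasma for every assay you intend to compare, and always use it at 10%. Plasma is an active ingredient in this experiment. The parasite's prenol kinase salvages a lipid from it, most likely geranylgeraniol, and that partly makes up for the isoprenoid synthesis fosmidomycin blocks. Taking the lipids out lowers the IC50 by a factor of about three. Donors may differ in how much they protect, so changing units could look like changing potency. Good growth won't reassure you, because untreated parasites don't need salvage.

Before the main series, measure the shift in your reserved lot.

1. Leave most of it whole, and delipidate 20 mL by solvent extraction.
2. Dialyze that portion overnight against 5 L of 0.9% saline to clear the solvent.
3. Prepare one medium with 10% whole plasma and another with 10% delipidated plasma. Give the second 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.
4. Run 72-hour dilution series in both together, using the same red cells and lactate dehydrogenase readout. Normalize each to its own no-drug wells.
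5. Do this three times, dividing the whole-plasma IC50 by the delipidated IC50 each time.

A ratio consistently above one, with comparable no-drug growth, means you should report two values. It shows an effect of the medium without identifying the lipid or ruling out the processing. A ratio within assay error of one means you can keep your normal medium for that lot, although salvage could be operating in both arms.

Neither delipidated plasma nor AlbuMAX I gives you potency without salvage, because parasites lacking the kinase are more sensitive in both. If you need that baseline, request an existing prenol kinase knockout.

Aliquot enough of the chosen unit for all six months, and record its source, lot and concentration beside every IC50.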